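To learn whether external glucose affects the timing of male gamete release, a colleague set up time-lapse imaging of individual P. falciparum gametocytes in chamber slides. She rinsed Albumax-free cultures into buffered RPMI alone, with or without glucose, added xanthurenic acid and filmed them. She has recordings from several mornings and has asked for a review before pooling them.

Her glucose-fed chambers are an unreliable reference, because exflagellation becomes inconsistent without serum however much glucose is present. She should repeat the recordings with 0.1% human serum in both the rinses and the chambers. That should preserve the full response with glucose and allow none without, since it adds around 5 µM against a half-maximal need near 100 µM. Returning to 10% would mask the dependence. Evidence across strains and serum pools is lacking, so she should verify both outcomes in three or more independent cultures.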